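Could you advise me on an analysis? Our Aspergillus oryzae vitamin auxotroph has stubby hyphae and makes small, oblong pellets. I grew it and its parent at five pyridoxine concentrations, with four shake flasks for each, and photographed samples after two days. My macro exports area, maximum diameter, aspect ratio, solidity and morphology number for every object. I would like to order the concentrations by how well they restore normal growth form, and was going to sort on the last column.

Sorting on that column could hide a real recovery. Morphology number is approximately (solidity/aspect ratio)^1.5. If pyridoxine restores normal hyphae in patches, pellets become rounder but tufted. Both terms then fall, and the score barely moves. I would proceed as follows.

1. Plot all five measurements separately against concentration, showing each mutant and parent flask.
2. Use outlined images to set area cutoffs for debris, loose mycelium and pellets, excluding mats. Calculate the pelleted percentage as 100 × pellet area / total fungal area.
3. Calculate each measurement's gap from the parent at the same concentration. Compare neighbouring concentrations, with flasks as the replicates for intervals.
4. Most importantly, if solidity moves away from the parent while shape improves, examine the edges microscopically before calling it deterioration. Distinguish healthy outgrowth from damage and bad outlines. The tuft explanation rests on limited visual evidence in A. niger, so confirm it in your species.
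5. Order concentrations by their gaps in diameter, aspect ratio and pelleted percentage, reporting ties and lingering defects. Add solidity only if the images show it following recovery.
6. Cross-check against hyphal length and length per branch in young hyphae on agar.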